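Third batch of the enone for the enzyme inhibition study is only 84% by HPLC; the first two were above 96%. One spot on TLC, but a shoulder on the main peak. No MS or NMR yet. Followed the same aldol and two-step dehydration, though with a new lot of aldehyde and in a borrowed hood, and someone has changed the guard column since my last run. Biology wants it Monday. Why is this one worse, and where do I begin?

The new aldehyde lot is my first suspect, since an isomer or homolog could follow the same chemistry and give an enone inseparable by TLC. The other main candidates are the unwanted alkene isomer, perhaps from stronger light or different cooling in the borrowed hood, and peak distortion from the guard column.

Begin by injecting a retained good batch alongside batch three, at the same concentration and in the same diluent, because that takes under an hour. If both show the shoulder, refit or replace the guard and repeat, as your material may be fine.

If only batch three has it, get LC-MS and a proton NMR today, plus NMR of both aldehyde lots. The same mass with doubled enone signals suggests an isomer. A mass 18 higher suggests leftover aldol, and 60 higher its acetate, if you used one, so repeat the dehydration or elimination respectively. Trust the NMR here, since both can fragment to the enone. If the aldehyde is impure, purify it or return to the old lot. If you find Z enone and used LiTMP on a complex ethyl ketone, keep the next enolization at or below −50 °C by internal probe, since warming above about −30 °C can lower the E selectivity of the later elimination.

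For Monday, book preparative HPLC now, or run a shallow flash gradient, protecting fractions from light and pooling by HPLC. If you can't reach 95%, send material from an earlier batch or ask for a delay, because a related enone could itself inhibit the enzyme.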